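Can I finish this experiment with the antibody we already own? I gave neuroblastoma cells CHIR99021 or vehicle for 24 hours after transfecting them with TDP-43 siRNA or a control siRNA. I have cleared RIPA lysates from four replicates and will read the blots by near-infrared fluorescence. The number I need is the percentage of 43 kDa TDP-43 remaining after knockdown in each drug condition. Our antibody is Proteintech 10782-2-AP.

In lysates like these, full-length TDP-43 is plentiful and its 35 kDa fragment is scarce, so an antibody can detect the first well and miss the second. That can happen with 10782-2-AP despite its overlapping immunogen, concealing a fall of over half after GSK3 inhibition. People measuring the basal fragment should therefore try Abcam ab57105 first, and verify it on their own control lysate because reports from different labs are mixed.

Your readout is the 43 kDa band, which either antibody handles, so use the one you own.

Probe as usual and detect with a near-infrared anti-rabbit secondary. Choose scan settings that leave your brightest control lane unsaturated, subtract local background, and divide each TDP-43 signal by its loading control. For each replicate, the percentage remaining is 100 × the normalised knockdown signal divided by the normalised control siRNA signal from the same drug condition. Report the four values with their mean and spread for vehicle and for CHIR99021. Having the inhibitor in your design is no reason to buy another antibody.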